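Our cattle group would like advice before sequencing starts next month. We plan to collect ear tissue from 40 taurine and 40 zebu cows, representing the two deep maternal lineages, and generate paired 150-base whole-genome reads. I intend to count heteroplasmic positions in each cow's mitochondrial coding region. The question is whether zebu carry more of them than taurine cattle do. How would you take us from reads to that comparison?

Most people would align all 80 cows to the standard taurine mitochondrial sequence and trust strict filters to remove false calls. That gives only one of your groups a close reference. In the coding region of donkeys, which also have two deep lineages, the same reads give far more mixed sites against the other lineage's reference than against their own, despite high depth and strict filtering. Whether cattle behave this way is unsettled, so treat a false excess in zebu as an open risk.

1. Map everything to the standard mitochondrial reference with BWA-MEM. Remove duplicates and quality-failed reads, and keep properly paired primary alignments with mapping quality above 30.
2. Build consensuses with minimum base quality 20 and depth 5. Assign each cow's lineage from a coding-region tree, since an animal that looks like a zebu can carry taurine mitochondria.
3. Choose a quality-checked sequence near the root of the zebu lineage as a second reference.
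4. Map a few cows from each lineage to both references with identical settings. Count coding-region sites with a minor-base frequency of at least 0.15.
5. Compare each cow with herself. Her true heteroplasmy cannot depend on the reference, so any change comes from the analysis. This is the step that determines how to process the rest.

If the counts barely move, keep the standard reference and examine high counts for nuclear copies of mitochondrial DNA, contamination or real heteroplasmy.

The result to plan for is that each group gives fewer mixed sites on its own reference. In that case, remap every zebu-lineage cow to the zebu sequence, leave the taurine-lineage cows on the standard one, and use only those matched counts for sample filtering and the final comparison.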